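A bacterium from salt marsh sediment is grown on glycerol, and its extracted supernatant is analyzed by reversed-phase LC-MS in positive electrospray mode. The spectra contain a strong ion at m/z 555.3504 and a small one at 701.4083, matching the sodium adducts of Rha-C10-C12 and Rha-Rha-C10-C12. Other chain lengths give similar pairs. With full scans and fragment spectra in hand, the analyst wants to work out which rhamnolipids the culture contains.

Separation happens before ionization, so any ion created in the source inherits the elution profile of the compound that supplied it.

Let M(t) and D(t) be the amounts of mono- and di-rhamnolipid leaving the column at time t. The light ion comes from M, and also from D when it loses a rhamnosyl residue of 146.0579 Da. The heavy ion comes from D, and apparently also from M, probably when liberated rhamnose attaches to intact molecules. Schematically,

light(t) = aM(t) + bD(t)

heavy(t) = cD(t) + f(M(t)),

where a, b and c are response factors and f is the small yield from addition.

The heavy signal can therefore exist when D is zero. It has the correct formula, loses sugar in MS/MS and can enter a molecular network, so none of those observations establishes production.

Time does distinguish the terms, since D normally peaks before M on C18. Overlay the extracted traces for every pair with the same chains, and count two compounds only where each has its own peak. A common apex and shape imply one compound. If the light ion dominates and the heavy ion peaks nowhere else, provisionally choose M, more confidently if other congeners and a second separation agree. This reasoning fails for direct infusion or a gradient that cannot resolve real pairs.

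Because either compound can supply both ions, direction needs independent evidence. Match retention to both standards, and inject pure mono-rhamnolipid at a comparable concentration to observe f directly. Addition is sparsely documented and has no established intensity cutoff. Alternatively, isolate the peak and count HSQC anomeric correlations. A single one near 4.6–4.8 ppm and 99–100 ppm indicates one rhamnose, although NMR can miss traces.

Since f presumably requires two molecules, dilution should suppress it disproportionately, which is supporting evidence only. Reduced cone voltage may preserve both heavy terms and cannot decide between them.

Finally, derive chains from the accepted compound's fragments. A 170.131 Da loss identifies a terminal saturated C10, and subtraction gives the other chain. Report that congener, as putative without a standard or NMR, and its coeluting partner as a probable source artifact. Finding no D here does not show that the organism can never make it.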